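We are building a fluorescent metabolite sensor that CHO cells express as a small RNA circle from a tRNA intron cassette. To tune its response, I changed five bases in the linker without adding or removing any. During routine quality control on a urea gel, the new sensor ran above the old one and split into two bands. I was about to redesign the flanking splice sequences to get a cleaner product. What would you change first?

I would leave the flanks alone until you know what the cells made. Your five changes sit inside a circle, where structure can survive urea and affect migration. A correctly joined sensor could therefore run high or resolve into two species, and a redesign might chase a splicing fault that does not exist.

Recover the upper and lower bands separately, with the old sensor as a control. Copy each into cDNA and run PCR with divergent primers. A ladder repeating at the expected circle length supports circularity. Then do the decisive test by sequencing through each junction and comparing it with that cassette's precursor.

If exon nucleotides have entered the product or intron nucleotides have dropped out, you have grounds to revisit the flanks. If every junction is as designed, keep them, and regard alternative folds or base modifications as the most plausible, though untested, causes. How often sensors behave this way is not well established, so sequence any later version that shifts too. Meanwhile, your quality record should describe the bands without attributing them to cleavage.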